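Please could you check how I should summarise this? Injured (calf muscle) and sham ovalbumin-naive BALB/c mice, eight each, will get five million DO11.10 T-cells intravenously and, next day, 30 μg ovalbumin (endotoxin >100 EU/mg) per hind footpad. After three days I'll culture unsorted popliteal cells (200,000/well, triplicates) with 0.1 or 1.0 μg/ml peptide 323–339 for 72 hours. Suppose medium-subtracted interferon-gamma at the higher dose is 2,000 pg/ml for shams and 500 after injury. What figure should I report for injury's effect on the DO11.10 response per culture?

Report a 75% reduction in peptide-induced interferon-gamma per culture, from 2,000 to 500 pg/ml at 1.0 μg/ml peptide. Equivalently, the injured group's response is one-quarter of the sham response, a difference of 1,500 pg/ml.

Because the cultures are unsorted and the ovalbumin contains endotoxin, you might wonder whether a host-cell contribution needs deducting. To alter the figure, host cells would have to produce substantial interferon-gamma in response to the peptide, independently of DO11.10 cells. The endotoxin was given to both groups three days before harvest, and any continuing secretion it causes also occurs in the medium wells that you subtract. A naive mouse has roughly tens to hundreds of its own CD4 cells specific for this peptide, compared with the five million you transferred. Even allowing for incomplete engraftment and three days of expansion, the host's share will be negligible, so no further correction is needed.

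Average the triplicates for each mouse and calculate the confidence interval using eight mice per group, presenting the 0.1 μg/ml results separately. Suitable wording would be: "Injury reduced the DO11.10 interferon-gamma response by 75% (500 versus 2,000 pg/ml, medium-subtracted) in cultures of 200,000 popliteal lymph node cells stimulated with 1.0 μg/ml peptide for 72 hours."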